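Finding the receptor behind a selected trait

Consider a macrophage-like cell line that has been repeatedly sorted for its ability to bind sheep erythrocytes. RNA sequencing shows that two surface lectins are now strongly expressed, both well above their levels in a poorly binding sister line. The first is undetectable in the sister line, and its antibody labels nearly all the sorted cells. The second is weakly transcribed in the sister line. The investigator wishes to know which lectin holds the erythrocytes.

Sorting selects whole cells, so it enriches bystander proteins along with the receptor responsible. A bystander can thus be confined to the sorted line and appear on almost all its cells. Meanwhile, the true receptor may occur in the sister line at levels too low to matter. Every abundant, enriched candidate must therefore undergo functional testing at the same time. Prepare both lectin ectodomains, assay their erythrocyte binding, and compare antibodies against each for inhibition of attachment, using irrelevant controls. Credit the lectin for which surface display, binding and inhibition coincide.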